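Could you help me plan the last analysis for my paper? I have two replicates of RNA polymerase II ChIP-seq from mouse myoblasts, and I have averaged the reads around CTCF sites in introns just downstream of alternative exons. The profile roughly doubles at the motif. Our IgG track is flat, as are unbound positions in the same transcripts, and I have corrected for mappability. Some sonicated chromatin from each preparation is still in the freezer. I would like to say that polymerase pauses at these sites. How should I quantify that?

Sequence the leftover chromatin as input, about as deeply as the ChIP, and test whether ChIP reads per input read differ between CTCF sites and controls. Input alone can rise two- to threefold at such sites, probably because accessible chromatin is recovered more readily. Mappability correction leaves this bias intact, unbound positions need not share it, and IgG can be too sparse to show it.

Process all libraries identically, deduplicating each replicate before pooling and counting read midpoints. Match each control for distance from the splice site. In each bin, sum ChIP and input reads at test sites (Ct, It) and controls (Cc, Ic), and plot all four profiles. Calculate R = (Ct/It)/(Cc/Ic) and run Fisher's exact test on [[Ct, It], [Cc, Ic]]. Shuffle site labels repeatedly, keeping each site's ChIP and input together, and tighten your threshold if clearly over 1% of bins reach P < 0.01. Check that promoter enrichment survives normalization.

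If R is near one, report no detectable enrichment beyond input. A higher value does not prove occupancy, especially in highly transcribed genes. Rule out an input dip, then look for a coincident sense-strand GRO-seq peak before claiming pausing.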